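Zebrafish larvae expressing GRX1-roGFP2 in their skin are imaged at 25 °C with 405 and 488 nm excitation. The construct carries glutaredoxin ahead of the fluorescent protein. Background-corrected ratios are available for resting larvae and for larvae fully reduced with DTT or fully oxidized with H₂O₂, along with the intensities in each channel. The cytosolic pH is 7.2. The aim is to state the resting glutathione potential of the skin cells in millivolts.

Most people would first reach for roGFP2's familiar midpoint of −280 mV. Following the signal back to its source shows why that falls short.

Each channel sums light from oxidized and reduced molecules. For an oxidized fraction x, the ratio is therefore

R = [xkRox + (1 − x)Rred]/[xk + 1 − x],

where Rox and Rred are the endpoint ratios and k is oxidized over reduced intensity at 488 nm. Rearranging gives

x/(1 − x) = (R − Rred)/[k(Rox − R)].

At equilibrium, the sensor and glutathione share one potential, so

E = E°′ + 12.85 ln[x/(1 − x)] − 59.16(pH − 7).

Here E°′ expresses the stability of the disulfide in the actual molecule being imaged. Catalysis cannot change it, but an attached domain can. N-terminal GRX1 appears to lower it by roughly 10 mV, so use −290 mV. If x were 0.30, these larvae would be at −313 mV, whereas the familiar midpoint would give an overly oxidizing −303 mV.

The shift rests on little evidence. Check it by titrating free and fused proteins together in DTT redox buffers at pH 7.0.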